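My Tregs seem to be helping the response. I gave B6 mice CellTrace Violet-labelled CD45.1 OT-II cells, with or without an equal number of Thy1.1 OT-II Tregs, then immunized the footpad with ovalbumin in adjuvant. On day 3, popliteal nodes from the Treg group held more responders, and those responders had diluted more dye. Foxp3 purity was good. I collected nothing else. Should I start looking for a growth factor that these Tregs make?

Your Tregs recognize the same antigen as the responders, and your only sample is a day 3 draining node. Such Tregs appear to hold divided responders there while their control counterparts move on. They may also begin dividing about a day after responders, so retention can show before suppression does. Postpone the growth factor search.

Repeat the transfer with harvests on days 3, 4 and 5, allowing at least three to five mice per condition each day. From every mouse, take the popliteal node, spleen, a non-draining node and, if practical, footpad tissue. Obtain absolute CD45.1 responder counts with Thy1.1 cells gated out, along with violet profiles, Annexin V and viability.

If the early node surplus comes with deficits in spleen and footpad, retention is likely. If dilution and counts then fall below control values across sites, with similar apoptosis, the data support suppression. A late node surplus may simply mean that control nodes have emptied.

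This interpretation rests on one infection model, and adjuvant may change the timing. Confirm your window first using OT-II responders alone.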